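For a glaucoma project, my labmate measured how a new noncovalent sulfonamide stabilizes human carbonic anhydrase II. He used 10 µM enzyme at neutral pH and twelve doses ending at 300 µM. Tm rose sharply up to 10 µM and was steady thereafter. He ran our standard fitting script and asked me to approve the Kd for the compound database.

Most people would start as he did, by fitting every dose. However, the script assumes that more free ligand always brings more stabilization. Given an unchanged Tm at thirty equivalents, it concludes that binding is much weaker than the 1:1 point implies. Very tight binders can behave this way, perhaps because they let go too slowly to equilibrate.

I asked for a refit pinned to the blank's Tm and the lowest saturating dose, with zero weight on the remaining plateau. He should use the ligand-depletion model with fixed unfolding parameters and binding enthalpy. The answer depends heavily on stoichiometry, so he must verify active enzyme and fill in doses from 5 to 20 µM.

Support for this treatment is narrow and may not extend to isoform II. Before approval, I want a second titration at pH 5, where affinity drops, analyzed with that condition's unfolding parameters. Dividing each Kd by (1 + 10^(pKa,sulfonamide − pH))(1 + 10^(pH − pKa,zinc-water)) should give intrinsic values within about a factor of two. Calorimetry offers a separate check near pH 10, since a neutral isotherm would be too steep.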